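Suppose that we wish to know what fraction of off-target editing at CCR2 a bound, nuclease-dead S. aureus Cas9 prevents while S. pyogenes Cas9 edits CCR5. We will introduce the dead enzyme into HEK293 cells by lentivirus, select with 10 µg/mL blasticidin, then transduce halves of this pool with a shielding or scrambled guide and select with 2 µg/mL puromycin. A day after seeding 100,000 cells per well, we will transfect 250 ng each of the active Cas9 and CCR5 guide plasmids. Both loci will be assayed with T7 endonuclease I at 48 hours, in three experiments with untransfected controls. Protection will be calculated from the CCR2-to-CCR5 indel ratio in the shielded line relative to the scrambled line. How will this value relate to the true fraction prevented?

Let's write down the estimate: protection is one minus the shielded CCR2-to-CCR5 ratio divided by the scrambled ratio. It works if CCR5 reports how much active nuclease the cells received and the shield acts only at CCR2.

Could continuous dead Cas9 expression distort it through growth or survival? Both lines come from one selected pool, carry the same protein and go through the same guide selection. Any remaining difference in growth or transfection affects both loci in the same DNA sample and largely divides out. To mislead us, it would have to favour CCR2-edited over CCR5-edited cells substantially within 48 hours, and HEK293 cells depend on neither receptor. We can set that aside.

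Next, CCR2 and CCR5 are close relatives, so might the shield also bind our denominator? The two Cas9 enzymes don't exchange guides, but a shielding guide could recognise CCR5 if its seed and S. aureus PAM were conserved there. With 80% true protection, a 30% fall in CCR5 editing would make us report about 71%. A guide chosen to discriminate at the PAM or seed should avoid this, and we can verify it from the alignment and the raw CCR5 values we are already collecting.

Finally, T7 endonuclease misses some small indels and compresses high editing frequencies. With the usual heteroduplex correction, each locus's detection efficiency should be similar between lines and mostly cancel. The main limit is a CCR2 band falling below a few percent, where we could give only a lower bound on protection.

With a CCR2-selective shield, we should therefore expect the value to approximate the true fraction prevented, within the coarse precision of a gel assay. A relative ratio of 0.3 would mean that roughly 70% of CCR2 editing was prevented.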